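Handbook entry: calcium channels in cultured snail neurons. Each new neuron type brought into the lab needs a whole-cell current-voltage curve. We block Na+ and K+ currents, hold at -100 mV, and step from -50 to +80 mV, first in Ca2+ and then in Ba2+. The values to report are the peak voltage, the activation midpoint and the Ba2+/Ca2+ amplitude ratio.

1. Repeat a +10 mV step every 30 s in each ion, plotting peak against pulse number. Ba2+ currents in some snail neurons shrink with successive pulses, so an ascending series would under-read its later steps. If both currents are stable, record normally.
2. If only Ba2+ declines, double the interval and try a Ba2+-only bath. These test for accumulated inactivation and ion-mixing effects.
3. If the decline persists, step to -200 mV for 50 ms immediately before every test step. This stops similar decay in Trichoplax CaV2, where even 60 s rests at -100 mV fail.
4. Repeat the first check with this prepulse, because the mechanism is unknown and success in your neurons is not assured. Ba2+ peaks should hold level and Ca2+ peaks should be unchanged. Decay that survives, or affects both ions, probably has another cause.
5. If it works, collect both curves with the same prepulse so that they are comparable. Keep 30 s rests to allow ordinary recovery.
6. Monitor leak throughout, because -200 mV stresses seals.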